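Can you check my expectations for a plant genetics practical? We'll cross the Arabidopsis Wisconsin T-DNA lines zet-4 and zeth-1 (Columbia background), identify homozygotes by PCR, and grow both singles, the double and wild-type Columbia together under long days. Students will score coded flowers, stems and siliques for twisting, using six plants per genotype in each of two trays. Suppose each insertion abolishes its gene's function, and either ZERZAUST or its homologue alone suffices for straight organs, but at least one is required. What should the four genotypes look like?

I'll start with what each plant has left. Columbia has both genes working, zet-4 retains the homologue, and zeth-1 retains ZERZAUST. If either gene suffices, all three have enough activity for straight growth. Only the double homozygote has neither.

I wonder first about background, since zerzaust single mutants are known for twisting in Landsberg erecta. Could zet-4 twist on its own here too? That would require the homologue to compensate inadequately, but both of these lines are Columbia, and the stated assumption is that either gene is enough. The cross introduces no other accession, so I see no reason to carry the Landsberg expectation over.

Next I consider whether the double can be recovered. Very tight linkage or an essential role in gametes would make that difficult, but the genes lie on different chromosomes, and a requirement for straight organs doesn't imply a requirement for viability. I'd expect the F1 to look normal and roughly one F2 plant in sixteen to be a double homozygote. Getting twelve directly would take about 200 F2 plants on average, so I'd identify a few by PCR and collect their selfed seed beforehand, allowing for lower seed yield from misshapen flowers.

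So I expect wild-type Columbia, zet-4 and zeth-1 to look essentially alike, with normal flowers and straight stems and siliques. The zet-4 zeth-1 double should be the one that stands out, with twisted or misoriented floral organs, twisted siliques and irregular, twisted stems, though severity may vary among organs. I'd have the students score once the plants have bolted and several siliques have elongated, and they should find the same pattern in both trays: three straight genotypes and one twisted.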